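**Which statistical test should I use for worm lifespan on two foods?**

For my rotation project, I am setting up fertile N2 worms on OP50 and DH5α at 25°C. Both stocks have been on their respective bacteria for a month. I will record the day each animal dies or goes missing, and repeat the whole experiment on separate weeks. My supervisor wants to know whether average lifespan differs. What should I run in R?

Commit now to the generalized Wilcoxon test, using the survival package:

`survdiff(Surv(day, dead) ~ food + strata(week), data = d, rho = 1)`

At 25°C, food chiefly affects how many young adults die, while the survivors last about equally long. The default logrank test lets those later deaths wash out the early gap, whereas `rho = 1` gives early deaths more weight.

Include logrank in your report, but never just pick the smaller p-value. To tell your supervisor how different the averages could be, give the confidence interval for the difference in Kaplan-Meier means.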